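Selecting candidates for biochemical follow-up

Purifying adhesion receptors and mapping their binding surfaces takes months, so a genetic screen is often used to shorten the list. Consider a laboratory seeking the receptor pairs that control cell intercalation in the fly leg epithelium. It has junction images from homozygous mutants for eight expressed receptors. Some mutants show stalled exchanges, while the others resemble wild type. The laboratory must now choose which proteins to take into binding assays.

The normal-looking candidates should stay on the list until they have been tested in mosaics. Neighbor exchange can depend on relative adhesion, which may remain balanced when a receptor disappears from the whole tissue. Selecting on homozygotes alone could therefore discard a member of the very pair being sought.

For each such candidate, induce small, marked clones of the screened allele. Map the genotypes of the rearranging cells and of those encircling them, since a receptor may act from the group's perimeter. Then classify clusters by mutant position (separating pair, joining pair, or surrounding cells) and by whether one or both members of a pair are affected. This classification is essential, because harmless arrangements otherwise mask sensitive ones.

When wild-type intercalation has ended, divide the number of unexchanged, stalled, or missorted clusters by the total in each class. Compare this with wild-type clusters in the same tissue and with the homozygote. Advance receptors whose defects concentrate in mixed clusters, particularly where the sensitive positions match their localization. Demote those that remain normal across well-sampled classes. Evidence for this behavior comes from few proteins in the retina, so the clones also test whether it extends to the leg.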